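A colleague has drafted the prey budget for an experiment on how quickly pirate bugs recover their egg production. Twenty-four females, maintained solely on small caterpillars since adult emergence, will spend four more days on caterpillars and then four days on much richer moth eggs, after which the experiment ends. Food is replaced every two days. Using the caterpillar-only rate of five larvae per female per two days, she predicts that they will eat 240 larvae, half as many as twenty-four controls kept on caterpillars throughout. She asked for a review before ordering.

The estimate is appropriate. The thing to check in a design with two foods is whether rich meals precede or accompany the poor prey. When they do, as in repeated two-day alternation, bugs can apparently coast on reserves and may take only about a third as many poor prey per period. Scaling a prey-only rate by time then gives too high an answer.

In this design, every caterpillar is offered before the females receive their first moth eggs. Throughout the caterpillar phase they are in the same condition as the animals the baseline describes, and later food cannot alter what they have already eaten. The usual calculation applies, and she can complete the order as follows.

First, multiply females by periods by the baseline. The switched group should eat 24 × 2 × 5 = 240 larvae, and the controls 24 × 4 × 5 = 480. Her ratio of one half is correct, assuming similar survival and a steady feeding rate.

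Second, set a common surplus. Nine larvae per dish should leave some uneaten, and she can increase that in both groups if dishes are being cleared.

Third, base the order on larvae offered. That means 432 for the switched females and 864 for the controls.

Fourth, run three predator-free dishes in each of the four periods to measure escapes and background mortality. These add 108 larvae, making 1,404, plus her normal allowance for hatching failures. Hatches should be staggered so that larvae are the same size at each feeding.

Fifth, assign females to groups at random, and record surviving larvae, eggs laid and predator deaths at every change. Consumption should be corrected for background loss and reported per living female.

Her consumption forecast needs no revision, and the order can go ahead.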